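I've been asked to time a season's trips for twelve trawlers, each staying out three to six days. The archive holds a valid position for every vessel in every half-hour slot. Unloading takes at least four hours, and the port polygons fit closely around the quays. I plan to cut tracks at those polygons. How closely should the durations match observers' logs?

Half-hourly sampling might seem coarse, but it hardly matters over several days. More interesting is that I'm making one observation compulsory, which loses any real event lacking it, much as enrichment cutoffs discard true coat proteins of algal oil droplets. Elsewhere, silent units can leave one trip in eight without a port record at an end. Trips then merge, and calls must be inferred from distance, speed and gaps, checked against landings, and timed to the dock.

That requires missing records, and my archive has none. Every unloading must leave about eight positions or more in port. I'll split at the polygons as planned, expecting agreement within about an hour, apart from mistakes in the logs.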